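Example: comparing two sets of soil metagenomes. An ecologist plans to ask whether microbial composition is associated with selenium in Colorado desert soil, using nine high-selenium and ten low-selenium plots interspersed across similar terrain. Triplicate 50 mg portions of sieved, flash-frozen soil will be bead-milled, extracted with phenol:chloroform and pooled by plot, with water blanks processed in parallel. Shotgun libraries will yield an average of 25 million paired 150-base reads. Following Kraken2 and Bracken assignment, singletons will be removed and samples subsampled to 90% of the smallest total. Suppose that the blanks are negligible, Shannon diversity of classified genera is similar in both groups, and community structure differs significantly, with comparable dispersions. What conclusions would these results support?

Let's follow the DNA from the ground to the table. A 50 mg portion samples only a small patch, but sieving and pooling three extractions smooth that out, and freezing limits later change. Milling leaves some tough spores unbroken, some DNA sticks to minerals or stays at the phenol interface, and some recovered DNA comes from dead cells. To create a false group difference, these effects would have to vary systematically with selenium and favour particular taxa. With interspersed plots, similar terrain and identical handling, they are more likely to be shared biases. The negligible blanks also argue against reagent DNA contributing much.

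Next the DNA becomes reads. Are 25 million pairs enough? They won't capture every soil organism, but we are measuring genus proportions. Even if only a tenth were classified, a genus making up 0.01% of those would receive roughly 250 pairs at average depth. Shannon diversity depends mostly on commoner genera, so missing rarities and removing singletons should barely move it. Subsampling equalises effort, and the smallest library would have to be drastically undersized to change this picture. Shallow sampling would also tend to obscure a compositional difference, whereas we detected one.

The largest loss probably comes at classification. Kraken2 leaves many soil reads unassigned, and Bracken cannot restore organisms absent from the database. That limits our description to the classifiable fraction, but the same database applied to both groups would not by itself separate them.

We can conclude that the composition of classified genera differs between high- and low-selenium plots, with no detectable difference in their Shannon diversity. Those findings are compatible, because different genera can dominate equally diverse communities, and comparable dispersions support a shift in typical composition. This establishes an association with selenium at these sites, while leaving open whether selenium itself or an accompanying soil property causes it.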